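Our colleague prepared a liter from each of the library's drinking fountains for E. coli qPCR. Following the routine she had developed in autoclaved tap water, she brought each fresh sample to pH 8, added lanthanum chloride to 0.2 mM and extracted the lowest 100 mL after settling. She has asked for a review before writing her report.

These samples may not have been concentrated at all. Success in autoclaved water does not guarantee capture in fresh water, and pH adjustment between 7 and 9 does not help. She should resample, dissolve sodium bicarbonate to 20 mM (1.68 g per liter), and add the lanthanum afterward. This greatly improves capture, by an amount that varies with species. To confirm it, she should spike fresh fountain water and quantify both layers. If the lowest tenth holds only a tenth of the total target, the step has failed.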